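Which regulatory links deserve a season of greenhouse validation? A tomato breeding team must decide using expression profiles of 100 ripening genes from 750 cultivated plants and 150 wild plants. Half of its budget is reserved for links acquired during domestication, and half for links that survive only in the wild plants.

An edge's frequency f across refitted resamples reflects both its existence and its detectability, which grows with sample size. Single graphs therefore exaggerate cultivated-only links.

Now consider the score f(target) − f(other). Downsampling cultivated plants tends to lower their term. When they are the target, this usually erases more signal than bias. Hence, shortlist acquired links by f(cultivated) − f(wild), bootstrapping both at full size.

When wild plants are the target, only the penalty shrinks, typically preserving or improving AUROC. Hence, shortlist wild-only links by f(wild bootstrap) − f(cultivated subsample), repeatedly drawing 150 cultivated plants without replacement.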